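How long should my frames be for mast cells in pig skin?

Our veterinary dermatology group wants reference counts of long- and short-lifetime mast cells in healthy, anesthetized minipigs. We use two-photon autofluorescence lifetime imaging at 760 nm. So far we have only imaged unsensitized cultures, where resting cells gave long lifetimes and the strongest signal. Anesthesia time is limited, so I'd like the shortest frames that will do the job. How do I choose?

Most people would shorten the frame until the obvious cells just give a usable fit, trusting that the long-lifetime ones have signal to spare. In living human dermis, that reasoning fails. The culture order reverses, and short-lifetime cells outshine long-lifetime cells by a factor of about 2.5 to 2.7. Fast frames and a high threshold therefore tend to lose the long-lifetime population.

The mechanism is unknown and the human ratio may not hold in pigs, so treat a threefold exposure allowance as provisional and check it in a live animal. Frozen sections can badly understate the gap.

Find granular cells near capillaries, including faint ones in holes in the collagen second-harmonic image. Sort them by fitted lifetime and compare binned counts at the same depth and safe power. Then let the dimmer group decide: frame time = pilot time × photons needed / photons obtained. Set your detection threshold to keep that group too.

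Finally, repeat a few fields with longer frames and a lower cutoff. A growing long-lifetime share means you were still missing cells. If time runs short, cover fewer fields.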